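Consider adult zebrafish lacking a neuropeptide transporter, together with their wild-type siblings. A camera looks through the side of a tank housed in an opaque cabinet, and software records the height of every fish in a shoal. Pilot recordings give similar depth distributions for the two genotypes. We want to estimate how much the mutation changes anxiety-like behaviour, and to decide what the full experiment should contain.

Begin with what sets a shoal's depth. Write its expected bottom occupancy as p = b + sE, where b is the genotype's baseline, s is its response to exposure, and E is 0 when enclosed and 1 when exposed. Subtracting wild type from mutant gives

D(E) = Δb + EΔs.

The cabinet fixes E at 0, so it measures Δb alone. However large Δs is, extra replicates will never recover it. Moving only wild types outside measures their own s, which can be near zero whatever the mutant's is. Exposure alone is also insufficient, because Δb and Δs can cancel, as when a mutant swims high only under cover. We therefore need both genotypes in both settings, giving

Δs = D(exposed) − D(enclosed).

The procedure follows from this.

1. To obtain E = 1, leave a clear tank uncovered on a central table with a broad view of the room. Suitable illumination is about 400 lux from the ceiling plus a light panel 40 cm behind.
2. To obtain E = 0, block the sides and top with black panels and light the interior steadily from above. Hold tank, water depth and, where possible, brightness fixed.
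3. Record ten fish together for ten minutes, following five minutes of acclimatisation. Fresh shoals or counterbalancing keep experience from being confused with E.
4. Average top, middle and bottom occupancy separately, since p misses movement between the upper zones.
5. Because shoalmates influence each other, compute intervals for each D and the interaction across shoals, choosing their number from pilot variance.

A negative requires both D intervals to exclude a meaningful effect, with the conditions stated.

In practice, E bundles shelter with lighting and background, and support for the effect comes from one laboratory. Check it using covered and exposed home tanks and a single-fish novel tank test. Confirm any hit with an independent allele, and test endurance to exclude weakness. Surface-dwelling should not be read as low anxiety.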